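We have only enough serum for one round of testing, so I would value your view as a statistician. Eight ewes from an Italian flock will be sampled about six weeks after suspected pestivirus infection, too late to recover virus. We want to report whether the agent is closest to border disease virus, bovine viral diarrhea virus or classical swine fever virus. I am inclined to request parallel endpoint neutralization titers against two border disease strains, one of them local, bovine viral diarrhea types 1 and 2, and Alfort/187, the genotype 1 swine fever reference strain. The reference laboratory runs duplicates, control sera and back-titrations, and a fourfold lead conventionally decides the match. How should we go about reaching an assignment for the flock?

Six weeks is long enough for neutralizing antibodies to develop, so the timing seems sound. With twofold dilutions, a fourfold lead is only two steps, but duplicates, back-titrations and eight paired comparisons should keep random error manageable. An older infection could distort one ewe's profile, which would probably show up as disagreement with her flockmates.

Replication cannot remove a bias attached to a test strain, though, because all eight sera meet the same viruses. Each titer reflects both the species match and how closely that particular isolate resembles the infecting one. Differences between strains within a pestivirus species can themselves reach fourfold or more. Border disease gets two chances, including a local isolate, and bovine viral diarrhea gets two, while swine fever gets one old genotype 1 strain. If sera would give 1,280 against a genotype 2 swine fever strain but only 160 against Alfort/187, a border disease titer of 640 would win by fourfold purely through panel selection.

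That would matter little if a swine fever-like agent were implausible in sheep. However, Italian small ruminants harbor pestiviruses, including Tunisian-like viruses and a distinct ovine pestivirus, that are closer to swine fever virus than to border disease virus. There is no reason to assume that Alfort/187 best captures antibodies to them. I therefore see a real risk of a false tie or a wrong assignment, although ordinary border disease remains the likelier infection, and there will be no serum left to check.

Before committing the sera, I would add one or two swine fever strains from other genotypes, including genotype 2, giving up bovine viral diarrhea type 2 if volume requires it. Then compare log titers within each ewe, and assign the flock only if one species' best strain leads the others fourfold in most animals, otherwise calling it unresolved. Report the result as the closest antigenic match among the strains tested, since a swine fever lead would not establish swine fever infection.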